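When does a second measurement add nothing? Muscle oxygenation can be read with light at two distances from a source, and matching values look reassuring. Both light paths cross fat, however, which probably makes both understate the drop during exercise.

Videos of poisoned airway cultures offer similar false comfort. Ciliary beat rate and moving area can both suggest activity in largely dead tissue, possibly because loose material disturbs the pixels used for each. Each pair has one way to be wrong twice.

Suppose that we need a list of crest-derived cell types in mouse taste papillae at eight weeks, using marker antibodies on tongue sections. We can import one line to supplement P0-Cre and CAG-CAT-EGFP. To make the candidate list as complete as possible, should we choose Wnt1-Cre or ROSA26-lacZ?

With Wnt1-Cre, both maps would inherit one reporter's defects, as those readings inherit the fat or the pixels. In postnatal olfactory epithelium, CAG-CAT-EGFP can omit receptor neurons with both drivers, while P0-Cre with ROSA26-lacZ labels a subset. That varies between labs, and for tongue it is just grounds for checking.

1. Import ROSA26-lacZ, and compare both reporters under P0-Cre.
2. Confirm expression of the recombined reporters in each cell type at eight weeks, and recombination at the driver's stage. Until then, leave negatives unresolved.
3. Before claiming crest ancestry, add the second driver on the validated reporter.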